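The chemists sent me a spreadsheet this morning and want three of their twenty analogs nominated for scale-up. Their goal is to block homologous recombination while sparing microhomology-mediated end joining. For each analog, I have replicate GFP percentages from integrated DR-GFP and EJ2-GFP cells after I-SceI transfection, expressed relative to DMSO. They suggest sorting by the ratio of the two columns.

That ratio rewards anything that keeps EJ2-GFP bright. An analog that blocks both pathways but lights up this reporter by itself could come first, and we would then optimize the chemistry toward an artifact. Tight replicates wouldn't warn me. I have little basis for guessing how likely this is, and nothing in the spreadsheet can settle it.

Before ranking, I'll request all twenty analogs and DMSO on both lines with the nuclease omitted, using the screening concentration and incubation time. Analogs with unchanged background keep their ratios. Those adding appreciable fluorescence compared with the I-SceI response get flagged as confounded and stay unranked. Subtracted values are too rough for this decision, because the signals might interact.

Flagged analogs will go into a 24-hour assay with non-replicating plasmids cut in vitro. I'll calculate repair as 100 × F(cut)/F(intact) for each treatment, where F is positive count times mean intensity for the reporter over the same product for the transfection marker. I'll list those results separately, since plasmids cannot establish selectivity in native chromatin.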